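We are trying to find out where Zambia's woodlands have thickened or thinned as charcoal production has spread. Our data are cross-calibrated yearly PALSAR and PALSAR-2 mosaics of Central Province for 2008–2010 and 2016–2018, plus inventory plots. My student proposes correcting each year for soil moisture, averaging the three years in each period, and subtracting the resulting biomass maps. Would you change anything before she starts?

Yes, I would replace the correction and the equal weights. Differences between overpasses leave bands of false change, which moisture correction may not remove, probably partly because these mosaics arrive already adjusted.

Have her compute yearly percentage change for all nine early–late pairings. In overlapping windows about 240 by 90 km, she should flag satellite-path combinations whose change quartiles fall outside the local 10th–90th percentiles across pairings. Reject areas flagged in over half their windows. Build each period's backscatter as Σ(w × backscatter)/Σw, where w counts that year's retained pairings. Confirm that known charcoal clearings survive.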